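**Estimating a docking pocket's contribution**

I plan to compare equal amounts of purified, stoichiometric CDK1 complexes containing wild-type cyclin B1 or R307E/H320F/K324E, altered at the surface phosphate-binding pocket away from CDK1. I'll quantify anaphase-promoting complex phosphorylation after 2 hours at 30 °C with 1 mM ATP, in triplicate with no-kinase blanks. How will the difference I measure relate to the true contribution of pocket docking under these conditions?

Comparing a docking mutant with wild type works most simply for a purified enzyme acting on a short, single-site substrate. The method relies on the mutation leaving catalysis intact and on the signal reflecting the interaction that was removed. Both assumptions need examining for cyclin B1 and the anaphase-promoting complex.

Three substitutions, including two charge reversals, could in principle disturb the cyclin and weaken CDK1 activation. To explain a substantial difference, however, they would have to cause a comparably substantial loss of general activity. These residues form a surface pocket away from the kinase interface, where substitutions are usually tolerated, and the mutant purifies as a stoichiometric complex. A badly folded cyclin would be unlikely to do that. Comparing equal amounts of assembled complex also removes differences in expression or assembly. A large general defect is therefore improbable, and matching rates on a short peptide that needs no docking would confirm this.

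The substrate differs more from the simple case. It carries many sites, and the pocket can act only once a priming phosphate is present. Two hours with 1 mM ATP gives CDK1 ample opportunity to supply those phosphates. It may also let readily phosphorylated sites approach completion with either enzyme, so the endpoint difference can be smaller than the difference in rates. That would matter for a claim about catalytic efficiency, which needs a time course. It does not bias the quantity requested here, because a site that fills without docking in two hours does not depend on docking under these conditions.

The blank-subtracted difference should thus be a fair estimate of the pocket's contribution to phosphorylation at this endpoint and enzyme concentration. The mutant will probably give less phosphorylation while retaining substantial pocket-independent signal, and the shortfall divided by the wild-type value estimates the fraction that depends on pocket docking.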